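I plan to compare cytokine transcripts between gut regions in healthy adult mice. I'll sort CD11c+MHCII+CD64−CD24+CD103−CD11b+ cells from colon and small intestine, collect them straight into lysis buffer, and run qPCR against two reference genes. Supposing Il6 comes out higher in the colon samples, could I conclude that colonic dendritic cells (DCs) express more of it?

You are trusting one label to select the same thing in two places. Wherever something else carries that label, its behaviour gets credited to your target. Chromatin researchers meet this with MPP8, a protein used to track the HUSH silencing complex: it also binds without HUSH, so its signal can rise while the complex is lost.

Your extra carriers are Il6-rich macrophages lacking CD64, F4/80, CD88 and CX3CR1. They occur in colon but hardly at all in small intestine, so they could create the whole difference.

About 30% of your colonic gate is CD14+, a mixture of these macrophages and real DCs. CD64 exclusion keeps the macrophages, while dumping CD14 loses those DCs. Plot CD14 against CD26, sort CD14−CD26+ DCs, CD14+CD26+ DCs and CD14+CD26− macrophages separately, and make your claim only if the difference holds in the CD26+ cells.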